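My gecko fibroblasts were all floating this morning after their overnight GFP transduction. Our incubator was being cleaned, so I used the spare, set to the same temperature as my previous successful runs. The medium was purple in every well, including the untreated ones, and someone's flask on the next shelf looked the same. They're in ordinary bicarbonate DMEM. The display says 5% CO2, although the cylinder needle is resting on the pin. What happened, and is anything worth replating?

The spare incubator almost certainly ran out of CO2. A needle on the pin means an empty or closed cylinder, and without CO2, bicarbonate DMEM turns purple and can exceed pH 8, enough to detach and kill cells overnight. Your untreated wells and the neighbouring flask point away from the transduction. The display may be showing the setpoint or a faulty reading.

It's worth trying a rescue now, although recovery may be poor. Collect the floaters, keeping treated and untreated cells separate and handling the supernatant as vector waste. Spin at about 200 g for five minutes, resuspend in fresh, equilibrated medium and check a sample with trypan blue. Replate any live cells densely in a small well, gelatin-coated if possible, in a working incubator. Refeed the original wells too, in case a few held on.

If nothing has spread by 48 hours, thaw a new vial. Even if some recover, keep them as a backup and repeat your usual transduction on unstressed cells for experiments.

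Tell the flask's owner, then check the valve, replace the cylinder if empty and verify the CO2 independently. A dish of fresh DMEM should stay red to orange overnight before you trust the spare with cells again.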